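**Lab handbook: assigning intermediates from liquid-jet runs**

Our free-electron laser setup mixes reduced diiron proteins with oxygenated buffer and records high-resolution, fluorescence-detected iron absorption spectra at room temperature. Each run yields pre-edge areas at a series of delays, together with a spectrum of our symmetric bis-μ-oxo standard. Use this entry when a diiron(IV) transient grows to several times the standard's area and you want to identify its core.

The standard has even bridges, which the transient may lack. Making them uneven can roughly quadruple calculated area, mimicking an open core on any instrument.

1. Compute both topologies for your protein, since that factor rests on one model.
2. Freeze-quench at the same delay and collect EXAFS, because distance distinguishes closed cores (about 2.8–3.0 Å) from open ones (about 3.2 Å upward).
3. Collect Mössbauer data, because a single narrow doublet disfavors the uneven closed core. Two doublets decide nothing alone.
4. Require agreement with both measurements, because computed areas can fit either topology.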